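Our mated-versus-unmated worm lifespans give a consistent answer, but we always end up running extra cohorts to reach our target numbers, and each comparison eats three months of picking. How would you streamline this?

I'd first find out why you fall short, since replacing censored worms is probably your biggest avoidable cost.

1. Tally existing losses by arm, day and cause. Bagging or rupture concentrated in either arm is a result worth reporting.
2. For wall losses, use central lawns and a palmitic acid ring. For mating damage, pilot a 24-hour exposure with fewer males, checking that your effect persists.
3. Enroll enough upfront. With spermless females such as fog-2, over half the virgins can rupture and about half the briefly mated animals can bag, so 100 deaths takes about 250 worms per arm. Rates vary between labs, so check against your tally.
4. Split these across three blocks started a week apart, finishing in about seven weeks.
5. Transfer daily during laying, then weekly, scoring every other day.

Skip FUdR, which can alter the mating effect. If losses are already low, recalculate your target, since a consistent effect may need fewer worms.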